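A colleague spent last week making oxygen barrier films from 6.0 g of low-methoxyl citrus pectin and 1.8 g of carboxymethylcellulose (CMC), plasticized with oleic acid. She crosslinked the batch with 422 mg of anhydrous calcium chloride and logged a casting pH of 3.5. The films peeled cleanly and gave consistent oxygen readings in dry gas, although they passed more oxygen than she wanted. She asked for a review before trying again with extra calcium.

Readings like hers come from oxygen passing through a network in which calcium bridges ionized carboxyl groups. The ionized fraction is roughly 1/(1 + 10^(pKa − pH)), and pectin's pKa is about 3.5. Calcium chloride acidifies the blend, so at her pH only half of those groups are ready to bind. Extra chloride will not correct this, and higher calcium doses can crack the film.

She should keep the dose and change the salt. Weakly basic calcium propionate or acetate brings the pH to about 4.4–4.8, where around nine tenths or more of pectin's groups are ionized. Oxygen permeance tends to fall, probably through better crosslinking, while strength stays similar.

1. Replace the chloride with 708 mg of anhydrous calcium propionate, which supplies the same 3.8 mmol of calcium and also inhibits mold. Failing that, use 669 mg of calcium acetate monohydrate.
2. Dissolve the pectin in 100 mL of water at 80 °C and add the oleic acid. Dissolve the CMC in 50 mL at 70 °C, and combine the two at 75 °C.
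3. Dissolve the salt in 50 mL of water and add it gradually with vigorous stirring. Stir for 30 minutes at 75 °C.
4. Cool to room temperature and look for a pH of 4.4–5.0. A value near 3.5 means much of the pectin is still protonated.
5. Expect up to twice the viscosity. If the mixture pours badly, spread it with a blade gap of about 1.2 mm. Dry it for 18 hours at 40 °C.
6. Measure replicates beside fresh films of the chloride recipe at the intended humidity, and compare permeance multiplied by thickness.

She needs that last step because results differ between laboratories, and moisture may change the gain. She should not expect a better carbon dioxide barrier, and the films will still pass water vapor readily.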